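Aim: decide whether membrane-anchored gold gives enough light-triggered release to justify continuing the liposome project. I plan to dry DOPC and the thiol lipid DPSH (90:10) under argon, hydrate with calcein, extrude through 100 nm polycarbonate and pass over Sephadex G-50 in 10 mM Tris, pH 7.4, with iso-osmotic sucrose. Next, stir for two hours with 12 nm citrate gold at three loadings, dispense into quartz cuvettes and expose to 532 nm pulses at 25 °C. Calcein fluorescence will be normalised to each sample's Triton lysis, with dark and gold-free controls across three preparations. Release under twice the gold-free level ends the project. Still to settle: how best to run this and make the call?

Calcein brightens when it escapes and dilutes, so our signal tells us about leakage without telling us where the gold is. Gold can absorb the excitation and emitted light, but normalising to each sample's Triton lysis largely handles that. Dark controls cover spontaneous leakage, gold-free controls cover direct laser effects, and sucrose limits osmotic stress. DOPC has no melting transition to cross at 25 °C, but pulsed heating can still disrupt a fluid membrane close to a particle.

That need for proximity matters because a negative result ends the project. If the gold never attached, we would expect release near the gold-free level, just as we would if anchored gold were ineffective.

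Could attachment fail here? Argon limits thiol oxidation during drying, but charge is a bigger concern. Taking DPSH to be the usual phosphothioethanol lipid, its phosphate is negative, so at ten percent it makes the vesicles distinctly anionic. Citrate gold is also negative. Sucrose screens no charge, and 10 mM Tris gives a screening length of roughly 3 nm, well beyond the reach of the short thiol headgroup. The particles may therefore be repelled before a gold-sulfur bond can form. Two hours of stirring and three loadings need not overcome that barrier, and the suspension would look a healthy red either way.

How could we remove that barrier without destabilising the gold? Salt would screen it, but the same repulsion keeps citrate particles apart, so a concentration that leaves them dispersed may also leave them off the vesicles. Reversing the membrane's charge avoids that conflict. Positive vesicles should attract the particles into contact with the thiols while the buffer stays dilute.

I would make two changes. First, we should include the cationic lipid DOTAP in clear excess over DPSH, starting near 65:25:10 DOPC, DOTAP and DPSH, so that the calcein-loaded vesicles have a positive zeta potential in our buffer. The gold-free controls should use that mixture too. Second, we should float an aliquot from each loading through a density gradient and confirm that gold travels with the lipid without clumping. We then apply the twofold cutoff only to preparations with demonstrated attachment, since low release from a mixture of free gold and bare vesicles would leave the idea untested.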